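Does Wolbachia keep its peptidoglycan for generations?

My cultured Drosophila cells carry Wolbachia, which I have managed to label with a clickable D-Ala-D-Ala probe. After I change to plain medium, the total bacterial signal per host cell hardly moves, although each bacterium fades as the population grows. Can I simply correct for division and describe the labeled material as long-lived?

Best answer: Not yet. Probe can linger after washing and keep entering the wall, even against excess unlabeled D-Ala-D-Ala. Rapid replacement then looks like stability, however you correct for division.

Find a fast, reversible inhibitor that prevents labeling when given with the probe. MP265 is a candidate, but verify it in Wolbachia. Chase with and without it, sampling total signal frequently during the first hour. Then withdraw it and look again after 30 and 60 minutes, adding no probe. Fading followed by recovery exposes hidden turnover. Say "long-lived" only if label persists while incorporation is blocked.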